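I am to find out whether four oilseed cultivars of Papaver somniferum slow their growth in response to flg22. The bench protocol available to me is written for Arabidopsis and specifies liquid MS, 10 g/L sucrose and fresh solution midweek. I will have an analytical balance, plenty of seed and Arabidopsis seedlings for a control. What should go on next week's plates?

Ordinarily I would copy the bench protocol, but its refreshed sucrose medium hides the response of most responsive poppy cultivars. I could get four apparent negatives beside a perfect Arabidopsis control, which vouches only for the peptide.

I cannot say whether the sugar or the fresh solution is to blame, so both go. I will start the seedlings on solid MS with vitamins and 1% sucrose for 2–5 days, with 16 hours of light at 23–25 °C. Then they move into 24-well plates, each well holding 500 µL of sucrose-free MS with vitamins and either water or 5 µM flg22. After 5–7 days in that same liquid, I will weigh eight or more per treatment.

I am looking for seedlings roughly a quarter lighter than their own cultivar's controls, confirmed in an independent run. Any cultivar that stays flat gets an Amplex Red test for reactive oxygen on seedling roots before I judge it.

Next week's poppy treatment plates will have no sucrose and no midweek change.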